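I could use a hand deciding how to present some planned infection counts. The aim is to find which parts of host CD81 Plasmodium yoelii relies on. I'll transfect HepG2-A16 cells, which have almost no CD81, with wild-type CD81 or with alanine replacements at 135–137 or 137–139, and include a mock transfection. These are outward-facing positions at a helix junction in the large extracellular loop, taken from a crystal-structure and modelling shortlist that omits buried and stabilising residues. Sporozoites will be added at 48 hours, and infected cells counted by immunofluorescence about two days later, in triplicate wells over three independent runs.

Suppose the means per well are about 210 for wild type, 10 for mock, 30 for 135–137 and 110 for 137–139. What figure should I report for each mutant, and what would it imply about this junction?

I start with what gets counted, which is cells still containing a stained parasite two days after exposure. Some of that signal can arise without added CD81, through residual endogenous protein or CD81-independent entry, and the mock measures this at about 10 per well. A completely inactive mutant should therefore give about 10, while an irrelevant substitution should give about 210. The CD81-dependent window is 200 cells.

Next I wonder whether a mutant could give a low count simply because it misfolds or fails to reach the surface. If infection scales roughly with available CD81, that would require losing about 90% of the properly displayed protein for 135–137 and half for 137–139, and more if overexpression supplies receptor in excess. These are short alanine replacements at outward-facing positions, chosen to avoid buried and stabilising residues, and they leave the disulfide cysteines and transmembrane segments intact. Such changes are usually tolerated, so I think a defect large enough to explain the near-complete loss is unlikely. A twofold effect is more sensitive to expression differences, and staining spare unpermeabilised cells with a conformation-dependent CD81 antibody would document this, but I see no particular reason to expect poor display.

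I would report background-subtracted activity relative to wild type, calculated within each run and shown beside the raw counts. For 135–137 that is (30 − 10)/200, or 10% of wild type, a 90% reduction. For 137–139 it is (110 − 10)/200, or 50%. I would read this as evidence that the exposed junction is important for CD81 to support P. yoelii infection, with 135–137 making the larger contribution. Because both mutants replace 137, that change alone is unlikely to explain the stronger defect, which points towards 135 and/or 136. The counts do not distinguish direct contact with the parasite from interaction with a host partner.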